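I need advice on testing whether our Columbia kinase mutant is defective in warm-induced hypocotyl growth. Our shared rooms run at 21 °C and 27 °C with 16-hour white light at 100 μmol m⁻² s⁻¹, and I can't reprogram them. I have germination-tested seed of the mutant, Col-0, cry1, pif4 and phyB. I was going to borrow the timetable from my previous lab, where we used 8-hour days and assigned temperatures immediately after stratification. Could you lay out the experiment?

Change the timetable, because intensity, schedule and day length work as a package. Short days allow a strong response from germination in bright light. In your long days, CRY1 would mask most of it, making Col-0 hard to distinguish from a defective mutant.

1. Stratify all genotypes together, then grow every plate at 21 °C for four days at your existing intensity.

2. Move half to 27 °C and grow both sets for four more days. Expect warm Col-0 to be roughly three to four times as long as cool Col-0.

3. If you must warm from germination, use neutral filters to reach about 10 μmol m⁻² s⁻¹ at the plates and measure on day four. Shading only to 40 gives about half that response.

4. Before the full experiment, pilot your chosen schedule with Col-0 and cry1 at several intensities. The guidance rests on limited evidence, and lamps differ. Weak Col-0 beside strongly responding cry1 tells you to dim further or add the cool start. If you can borrow short-day space, compare photoperiods too.

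5. Measure at least 30 seedlings per genotype and temperature in each of three biological replicates.

6. Calculate percent increase as 100 × (L27 − L21)/L21, where L is mean length. Divide each mutant's increase by Col-0's to get its relative response. Show absolute lengths as well, since a mutant that starts tall can score low for that reason alone.

7. Judge controls by the regime you ran. After transfer, pif4 should barely respond and phyB should keep about a third of the wild-type response. Expect cry1 below Col-0 in both the transfer and dim assays, although it would exceed Col-0 under your original plan. That lower percentage doesn't establish that CRY1 promotes warm signaling.

8. State your kinase conclusion with its intensity, schedule and photoperiod, and retest before extending it to other conditions.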